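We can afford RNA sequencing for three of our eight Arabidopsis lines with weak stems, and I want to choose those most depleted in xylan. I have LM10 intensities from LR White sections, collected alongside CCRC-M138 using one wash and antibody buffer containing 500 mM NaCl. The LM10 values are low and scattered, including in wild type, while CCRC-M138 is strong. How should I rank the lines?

LM antibodies can bind inconsistently in 500 mM NaCl even when CCRC antibodies label well, so your ranking could reflect the buffer.

Before choosing, compare LM10 on adjacent sections at 100 and 500 mM, changing both the washes and the secondary diluent. Fix everything else, and include positive tissue and no-primary controls in each. The effect rests on one laboratory's experience, so this check matters.

If specific signal recovers, relabel all lines and wild type at 100 mM and rank those values, remembering that they measure accessible epitope. Suspect the antibodies if positive tissue stays faint in both.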